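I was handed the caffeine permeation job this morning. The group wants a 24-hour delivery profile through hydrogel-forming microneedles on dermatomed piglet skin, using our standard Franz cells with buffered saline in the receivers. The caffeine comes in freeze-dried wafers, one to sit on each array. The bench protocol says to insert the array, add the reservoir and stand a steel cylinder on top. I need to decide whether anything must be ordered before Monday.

Do I need special hardware to keep the needles in? That becomes a concern when the donor is flooded with something like PEG 400. The backing must then stay accessible, and a loose permeable weight can let the needles lift before swelling, which is why one clamps a grid over a spacer.

My reservoir is a solid wafer, though. The cylinder can bear directly on it and the array, with no liquid needing a route through. I will use the ordinary weight, inspect the needles afterwards as usual, and order nothing.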